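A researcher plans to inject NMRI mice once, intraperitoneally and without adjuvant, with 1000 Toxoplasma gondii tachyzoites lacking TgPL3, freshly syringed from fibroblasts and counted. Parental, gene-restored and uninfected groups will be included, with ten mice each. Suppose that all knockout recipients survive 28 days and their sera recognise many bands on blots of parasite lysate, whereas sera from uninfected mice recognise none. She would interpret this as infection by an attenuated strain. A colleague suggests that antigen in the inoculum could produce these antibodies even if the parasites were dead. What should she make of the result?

Let's put a size on the colleague's suggestion, because dead parasites certainly can raise antibodies if we inject enough. A tachyzoite contains very roughly 10 to 30 pg of protein, so 1000 supply about 10 to 30 ng. That is spread over thousands of proteins, leaving even abundant antigens at around a nanogram or less. Immunisation with killed material generally uses micrograms, often with adjuvant and boosting. We are short by roughly a hundredfold to a thousandfold, with one injection and no adjuvant. A faint response to a dominant antigen is conceivable, but many bands in all ten mice would be very unlikely. Replication readily explains them, since ten doublings would already multiply the antigen about a thousandfold.

We should also ask whether the bands are really parasite proteins. Syringed preparations carry some fibroblast debris and culture medium, and the blot lysate may share those components. However, diluting a harvest to 1000 parasites also dilutes that material greatly. Residual serum protein might account for a band or two, but hardly a broad pattern. A lane of uninfected fibroblast lysate would resolve any doubtful bands.

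Now we can consider survival. The worry would be that these mice lived because they never received viable parasites, and broad seroconversion answers that. Freshly released tachyzoites should also include plenty of live ones. The parental and gene-restored groups then tell us whether this dose normally causes lethal disease and whether the difference belongs to TgPL3.

She should read the result as evidence that the knockout infected the mice and multiplied without killing them. Provided that the parental and restored strains cause the expected lethal disease, attenuation through loss of TgPL3 is the right interpretation. Antigen in the inoculum is too scarce to be a likely alternative, although serology alone won't tell us whether parasites persist at day 28.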